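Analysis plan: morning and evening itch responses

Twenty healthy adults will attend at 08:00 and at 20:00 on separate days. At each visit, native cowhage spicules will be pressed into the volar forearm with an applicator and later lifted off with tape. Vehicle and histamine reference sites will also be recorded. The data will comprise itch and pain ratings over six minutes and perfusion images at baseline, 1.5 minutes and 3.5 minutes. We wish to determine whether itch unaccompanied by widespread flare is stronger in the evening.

Cowhage will be analysed as a stimulus that normally causes only local vasodilation. That assumption fails for intracutaneously injected extract, which is thought to recruit deeper mechano-insensitive C-fibres and gives a broad axon-reflex response. Since all cowhage in this protocol enters the skin on spicules, the concern does not apply, and the stimulus and conventional analysis will be retained.

Vasodilated area will equal pixel area multiplied by the count of pixels above baseline noise, using whichever post-stimulus image gives the greater value. A provisional cut-off of about 1 cm² will be checked against the reference sites before visit times are revealed to the analyst, allowing for local responses that marginally exceed it. As routine quality control, we will review recordings that show spreading vasodilation or a peak itch rating under 1, and report how many occur at each time of day.

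The primary outcome will be each participant's evening peak itch minus their morning peak itch. We will report the mean paired difference with its 95% confidence interval, and summarise pain and area in the same manner.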